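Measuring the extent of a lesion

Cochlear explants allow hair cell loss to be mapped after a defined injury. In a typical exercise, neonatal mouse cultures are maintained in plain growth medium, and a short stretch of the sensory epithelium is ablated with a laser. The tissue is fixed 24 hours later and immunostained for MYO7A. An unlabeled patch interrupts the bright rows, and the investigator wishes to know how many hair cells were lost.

Counting MYO7A-positive cells is appropriate here. Absent staining can misrepresent survival after a day of high-dose cisplatin, which dims the marker in intact cells, probably by suppressing protein synthesis. These cultures were injured by laser and received no such drug, so the patch can be read as cell loss. Count labeled cell bodies along a fixed length spanning the lesion, and along an equal length at the same cochlear position in sham-treated explants. Subtract the lesion count from the mean sham count to estimate the number lost, treating each explant as one observation.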